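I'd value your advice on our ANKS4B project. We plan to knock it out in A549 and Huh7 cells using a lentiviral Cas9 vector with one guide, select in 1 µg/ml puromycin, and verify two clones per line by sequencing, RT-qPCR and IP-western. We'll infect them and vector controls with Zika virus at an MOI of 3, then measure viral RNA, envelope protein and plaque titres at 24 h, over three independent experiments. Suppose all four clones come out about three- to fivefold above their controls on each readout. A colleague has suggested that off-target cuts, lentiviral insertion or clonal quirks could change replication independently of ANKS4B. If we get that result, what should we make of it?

Let's ask what each step does besides removing ANKS4B. Lentivirus and any polybrene can disturb innate signalling or viral entry, while puromycin and Cas9 can stress cells. But our vector controls share those exposures, and the transient effects should fade during clone expansion. With puromycin handled identically, there is little here to produce a three- to fivefold difference.

Insertion and single-cell cloning are not shared in the same way, and one odd clone could shift replication severalfold. However, we would need four independent clones, in two unrelated lines, to shift by similar amounts in the same direction. That is unlikely, particularly if the controls are pools that behave like their parental cells.

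The guide is common to all four, so an off-target cut could recur. It would have to be efficient in every clone and disable a gene that restrains Zika in both lines. For a well-chosen guide, that is possible but much less likely than the verified knockout being responsible.

We should therefore read the result as good evidence that ANKS4B restricts Zika replication in these cells, with the affected step still unknown. Restoring guide-resistant ANKS4B should bring titres back towards control levels and would settle the remaining off-target question.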